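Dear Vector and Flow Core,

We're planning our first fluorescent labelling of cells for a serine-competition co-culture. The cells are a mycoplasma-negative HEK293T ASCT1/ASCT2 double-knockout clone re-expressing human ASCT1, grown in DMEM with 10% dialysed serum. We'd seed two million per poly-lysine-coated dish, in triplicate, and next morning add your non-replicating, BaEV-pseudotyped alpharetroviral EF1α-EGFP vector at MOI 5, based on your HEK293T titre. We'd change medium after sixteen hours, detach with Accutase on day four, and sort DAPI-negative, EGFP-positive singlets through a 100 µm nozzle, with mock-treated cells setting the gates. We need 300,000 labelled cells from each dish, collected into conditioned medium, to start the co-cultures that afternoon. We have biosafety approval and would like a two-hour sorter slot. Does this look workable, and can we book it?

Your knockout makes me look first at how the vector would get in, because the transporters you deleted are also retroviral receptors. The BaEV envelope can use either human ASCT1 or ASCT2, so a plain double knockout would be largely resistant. Your clone has only human ASCT1, whereas our titre came from cells that also have ASCT2. Does ASCT1 admit enough vector alone? A receptor list cannot tell us, but the limited experimental data on BaEV vectors indicate that entry is roughly a thousandfold poorer or worse. You would probably label under 1%, collecting a few tens of thousands per dish at best.

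I would switch to VSV-G, which needs neither transporter. First, test a VSV-G EGFP vector on this clone at MOI 1 and 5, beside mock-treated cells. Change medium after sixteen hours and measure fluorescence on day four. Then choose the lower dose if it labels at least 30%, otherwise the higher, and book once that level is confirmed. At 50% recovery, you would need to sort only two million cells per dish.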